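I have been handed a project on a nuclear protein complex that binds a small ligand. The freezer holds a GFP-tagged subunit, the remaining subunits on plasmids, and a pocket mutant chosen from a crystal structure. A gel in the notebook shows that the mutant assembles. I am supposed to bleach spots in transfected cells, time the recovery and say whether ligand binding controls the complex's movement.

What would I believe if the mutant were faster? It might simply have lost a slow cellular partner, which that gel would never show. Influenza PB2 F363A is the warning here: it forms polymerase trimers, yet loses most RNA polymerase II association and moves roughly four times faster. So I will first pull down both complexes through an unmutated subunit and compare endogenous partner per recovered complex, in replicate. A partner fragment could miss contacts.

What if the speed were normal? The pocket might still work. PB2 F404A keeps polymerase II binding and normal mobility, but labs disagree about whether its cap-dependent activity is defective. I need a direct binding assay and a functional assay on my own construct, alongside wild type.

Once it passes, I will image about 30 cells per construct over three transfections. I would also like an independent mutant. If two verified mutants disagree, I will suspect an extra defect in the one whose mobility changed. Even a clean negative could hide changes in a small active fraction.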